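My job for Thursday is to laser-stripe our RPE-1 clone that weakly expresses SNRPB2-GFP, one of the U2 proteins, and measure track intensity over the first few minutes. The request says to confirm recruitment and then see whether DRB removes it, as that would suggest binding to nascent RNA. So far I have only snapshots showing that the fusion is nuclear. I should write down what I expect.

I might well get the reverse. If splicing occupies most of this scarce protein, untreated tracks will stay almost flat, and DRB could free enough to produce a stripe. I'll therefore proceed even if vehicle looks blank, comparing an hour of 50 μM DRB, an hour of 100 nM spliceostatin A, and brighter transient transfectants. I'll normalize background-subtracted track changes to whole-nucleus changes. Stripes in all three would suggest limited free protein, without proving endogenous recruitment. I'm extrapolating from SNRPA1, so I'll also check whether the drugs hasten photobleaching recovery in undamaged nuclei.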